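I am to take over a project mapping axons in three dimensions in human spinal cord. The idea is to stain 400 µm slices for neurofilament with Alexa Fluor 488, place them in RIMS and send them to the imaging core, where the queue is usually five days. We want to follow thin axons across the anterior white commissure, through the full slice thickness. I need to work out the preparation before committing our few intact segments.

If an axon vanished halfway through a stack, my instinct would be to suspect antibody penetration or bleaching. I also have to account for the liquid around it. Iohexol suppresses fluorescence from xanthene dyes, and this plan puts one of them in iohexol-rich RIMS. Longer staining would leave that loss in place.

Using less iohexol preserves more signal, with other solutes making up the refractive index. I'll follow the OPTIClear formula exactly. Brain staining looks better kept in it after three days, on visual evidence alone, and iohexol content might be only part of the reason, so an improvised RIMS might not do the same. Nor can I assume that cord will behave like brain.

1. I'll make an aqueous solution of 32% w/v iohexol, 25% w/v 2,2′-thiodiethanol and 20% w/v N-methylglucamine, add hydrochloric acid to reach pH 7–8, and check for an index of 1.47–1.48.
2. I'll stain leftover slices in one batch and capture a baseline in buffer.
3. Half will go into RIMS. The others will spend overnight in OPTIClear at 37 °C, comfortably beyond the six-hour minimum, and stay in it for imaging.
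4. Reusing the baseline settings, I'll divide thin-axon intensity by adjacent background near the top and bottom of each slice. I expect some dimming in both media.
5. I'll do that again five days later. This is the reading I care about most, since an early tie tells me little about samples leaving the queue.

If both sets are too dim, I'll repeat with Alexa Fluor 647. It isn't a xanthene, though that doesn't guarantee it is spared. An iodine-free medium comes next if it fails.

Otherwise, I'll send the intact segments in OPTIClear if it gives the higher ratio at depth on day five, and in RIMS if there is nothing to gain.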